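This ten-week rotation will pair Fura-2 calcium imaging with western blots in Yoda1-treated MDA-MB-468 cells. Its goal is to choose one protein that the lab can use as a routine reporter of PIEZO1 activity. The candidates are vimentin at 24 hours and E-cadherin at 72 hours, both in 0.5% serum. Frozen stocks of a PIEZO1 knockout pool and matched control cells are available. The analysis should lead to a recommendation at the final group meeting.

A protein can report on PIEZO1 only to the extent that its response needs PIEZO1, so each candidate will be blotted in the knockout. Imaging cannot qualify either one. Under these conditions, a pooled knockout shows no acute calcium rise at Yoda1 doses up to 10 µM, while both protein changes are reversed only in part. Outcomes are not uniform across labs, and slow responses often disappear with the channel, so our stocks will be tested with no expected answer.

First, the student will image both populations to confirm that the pool lacks the immediate response.

Second, and taking most of the bench time, both populations will receive vehicle or the lab's working dose of Yoda1 in parallel. Each protein will be harvested at its intended reporting time, with all four conditions on one membrane.

Third, bands will be normalized for loading, and each population's response will be calculated against its own vehicle. The control response minus the knockout response is the portion attributable to PIEZO1.

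Fourth, the candidates will be compared on that portion. A large Yoda1 effect alone will not earn a recommendation. Incomplete reversal will be recorded as incomplete, with no mechanism attached to what remains, since either leftover channel or a second target could produce it.

Fifth, if the preferred candidate retains a response, the student will begin isolating null clones, to be validated and put through the same comparison before anyone describes that response as off-target.

Will this certainly deliver a clean reporter? It will not, as neither protein may prove fully dependent. The four-condition blot is a dependable way to learn what our knockout removes. Cloning is simply the first thing to try for the rest, and it brings clonal variation and weeks of work. The final presentation will recommend a protein only if the knockout reduces its response, and will state by how much.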